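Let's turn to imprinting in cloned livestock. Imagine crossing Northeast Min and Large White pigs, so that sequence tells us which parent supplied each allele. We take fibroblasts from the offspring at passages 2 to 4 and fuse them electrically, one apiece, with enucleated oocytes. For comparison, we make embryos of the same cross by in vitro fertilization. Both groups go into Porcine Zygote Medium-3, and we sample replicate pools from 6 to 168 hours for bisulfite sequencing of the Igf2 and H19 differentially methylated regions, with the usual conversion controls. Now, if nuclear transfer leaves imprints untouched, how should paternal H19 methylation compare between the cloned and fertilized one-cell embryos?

The paternal H19 region arrives methylated by both routes. Sperm carry the germline mark, fibroblasts maintain it, and imprint control regions generally resist the demethylation that follows fertilization. The question is whether the handling disturbs either side enough to matter.

Growing the fibroblasts could erode the imprint before transfer, leaving a defect that would be blamed on cloning. To produce a clear difference in pooled embryos, however, a substantial fraction of donor cells would need to have lost it. That is mainly a concern with prolonged culture or clonal expansion, and is unlikely in bulk cultures at passages 2 to 4. Sequencing some of the donor cells would give you the starting value directly.

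Fertilization in vitro also leaves sperm attached to the zona, and polyspermy is common in pigs. With only one paternal copy expected per unreplicated zygote, extra sperm could supply much of the paternal signal. But they carry the same methylated allele, so they would barely shift a value that is already high. They matter chiefly if you want to detect demethylation in the fertilized group, and removing the zona before lysis deals with the attached ones.

Finally, the fusion pulse and culture medium might disturb methylation maintenance. The pulse triggers calcium entry and activation, but any resulting active demethylation would be part of the nuclear transfer effect you are supposing absent. The medium is shared, and passive loss requires DNA replication, which has at most occurred once at this stage.

So, if nuclear transfer leaves imprints untouched, paternal H19 should be heavily methylated and about the same in cloned and fertilized one-cell embryos. The maternal allele should be largely unmethylated in both. In the clones, identify the paternal allele by the breed of the fibroblast donor's sire.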